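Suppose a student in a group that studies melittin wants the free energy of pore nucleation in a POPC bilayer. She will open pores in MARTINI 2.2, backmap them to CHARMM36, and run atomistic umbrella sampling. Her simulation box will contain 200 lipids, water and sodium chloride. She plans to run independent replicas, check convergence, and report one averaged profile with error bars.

**1. How does such a profile arise?**

Coarse-grained simulation supplies starting structures along the path to an open pore. Each is converted to atoms and sampled under a bias, and the windows are combined into a free energy curve. Anything that relaxes too slowly can carry over from the preparation.

**2. When does secondary structure assignment affect the result?**

It matters when melittin lines the pore. With these force fields, a kinked assignment gives a higher nucleation free energy than a continuous helix, because 50 ns windows do not erase the starting structures. Both curves still look converged. Results vary between labs, so anyone needing that value should compute both profiles in their own system and report both if they disagree.

**3. Should this student add that comparison?**

No. Her box holds only lipids, water and salt, so there is no peptide backbone to assign. She should equilibrate the backmapped membranes, check histogram overlap and stability over time, and report the averaged profile with its replica error, as planned.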